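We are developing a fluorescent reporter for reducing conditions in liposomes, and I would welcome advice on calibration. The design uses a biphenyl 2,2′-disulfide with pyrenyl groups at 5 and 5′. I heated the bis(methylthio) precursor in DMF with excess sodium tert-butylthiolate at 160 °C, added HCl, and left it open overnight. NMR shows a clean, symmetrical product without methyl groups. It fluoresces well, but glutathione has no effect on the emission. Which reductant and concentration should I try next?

Find out how many sulfurs your dye contains before changing the assay. Your deprotection conditions can convert a 2,2′-bis(methylthio)biaryl mainly into a dibenzothiophene, with one sulfur expelled. That compound would be symmetrical and free of methyl groups, just as you observe, but it would have no sulfur–sulfur bond for any reductant to open. I would work in this order.

1. Submit the dye for accurate mass using a soft ionization method. Taking M as the precursor's monoisotopic mass, look for M − 62.019 for the dibenzothiophene, M − 30.047 for your intended disulfide, and M − 28.031 for the dithiol, corrected for any adduct. This is the deciding measurement. Because a disulfide might shed sulfur in the instrument, back up an ambiguous result with elemental sulfur analysis.

2. Reopen your NMR data today. Identify the core protons ortho to the central bond, whose splitting is no more than about 2 Hz. Marked deshielding is an early sign that they have become bay protons in a planar core. Pyrene has downfield signals of its own and affects nearby shifts, so use two-dimensional spectra and similarly substituted references.

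3. Test a little dye with borohydride in homogeneous solution, where access through a membrane is not an issue. Reversible thiol formation supports the disulfide. A dibenzothiophene should come back intact.

4. For a secure assignment, brominate dibenzothiophene at positions 2 and 8, carry out a Miyaura borylation, and install the pyrenyl groups by Suzuki coupling. Compare that material's spectra with yours.

5. Act on the count. With one sulfur, return to the precursor and explore less heat or less time, following the products by mass. With two, confirm the oxidation state and resume troubleshooting the assay.

Ring closure is my leading explanation, but its generality has not been established, and no temperature is known to be reliably low enough to prevent it.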